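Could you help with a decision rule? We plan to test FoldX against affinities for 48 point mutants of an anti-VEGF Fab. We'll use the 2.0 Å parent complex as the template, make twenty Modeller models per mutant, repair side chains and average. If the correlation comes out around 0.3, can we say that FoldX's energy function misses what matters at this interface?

You would be judging a prediction through just one representation of the objects. More examples prepared that way sharpen the verdict without revealing how much it owes to the representation. A rodent's third molars can be larger than a developmental rule predicts when sized by length, and smaller when sized by area.

Your mutants are represented by Modeller's coordinates. Errors common to those models would be charged to the energy function, making it look worse than it is. Averaging preserves shared errors, and repair leaves the backbone alone.

So you could say only that this builder and score do badly together, even with your close template. Moving to Rosetta can about double FoldX's correlation, possibly through broader conformational sampling, though that is known for just one antibody. Build about twenty Rosetta models of each mutant and the parent as well, using the same template and minimization for both sets. Repair, score and average as planned, compare the two correlations by bootstrapping over mutants, and check the better pairing on mutants withheld from that comparison.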